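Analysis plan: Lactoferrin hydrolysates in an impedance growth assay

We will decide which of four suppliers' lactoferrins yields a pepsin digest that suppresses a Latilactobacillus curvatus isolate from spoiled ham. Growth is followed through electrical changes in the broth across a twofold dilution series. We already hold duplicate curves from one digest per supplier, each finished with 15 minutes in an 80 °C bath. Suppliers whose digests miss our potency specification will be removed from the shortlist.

An inhibition curve reflects everything done to the sample, including how its pepsin was stopped, whichever instrument records growth. Heating can cost a lactoferrin digest an order of magnitude or more in potency, and duplicates share that loss. Lactoferricin's stability does not settle the matter, since other fragments may supply the activity. No supplier will therefore be excluded on the existing curves.

We will make three fresh digests per supplier and halve each. One portion will be brought slowly to a stable pH of 8.0 with 1 M NaOH and left unheated. The other will receive the bath treatment. Final pH and salt will be matched, including in enzyme blanks, especially as ions affect impedance. Undigested lactoferrin will run alongside.

The inhibitory concentration will be the lowest dose, as starting protein, that prevents detection of growth for 48 hours. A heated-to-unheated ratio consistently reaching four will indicate loss, while a single dilution step will count as noise. Because the effect is poorly established across strains, we will apply no fixed correction and will shortlist on the measured unheated values.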